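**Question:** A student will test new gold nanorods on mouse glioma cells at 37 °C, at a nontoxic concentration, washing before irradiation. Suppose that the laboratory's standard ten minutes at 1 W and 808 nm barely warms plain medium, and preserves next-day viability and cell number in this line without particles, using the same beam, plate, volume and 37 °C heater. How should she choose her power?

**Model answer:** Free rods heating the medium might be a concern, but washing removes them. The real issue is whether an inherited exposure limit still applies. Such limits can fail when the starting temperature rises and leaves less leeway before injury. Going from room temperature to 37 °C can reduce tolerated laser power three- to fivefold despite slight bulk warming, probably in part because the cells run hotter than the medium. Laser damage then masquerades as particle efficacy.

For that to happen, the limit must come from cooler conditions. This one rests on the survival of the same cells, on the same apparatus, already at 37 °C. Changing the nanorods cannot alter what particle-free cells tolerate. She should use the standard 1 W, with the customary untreated, laser-only, particle-only and combined wells.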